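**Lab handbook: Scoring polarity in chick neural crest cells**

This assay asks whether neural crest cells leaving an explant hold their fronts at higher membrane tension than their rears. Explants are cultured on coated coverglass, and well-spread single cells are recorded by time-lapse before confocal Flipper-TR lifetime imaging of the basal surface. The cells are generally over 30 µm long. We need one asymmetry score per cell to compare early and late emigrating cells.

1. Identify the advancing and retracting ends in the recording, since elongation alone does not reveal the gradient's direction.
2. Draw matched regions reaching 10 µm inward from each end, with similar shapes and lengths of outline. This matching matters most. On glass, all edges carry a high-lifetime band 1–2 µm wide, probably from free membrane reading about 0.25 ns above adhered membrane.
3. Calculate Δτ = mean front lifetime − mean rear lifetime. Both regions contain the band, so it approximately cancels. Never substitute the cell centre for the rear, because the centre lacks the band and even an unpolarized cell would score positive.
4. Plot lifetime against distance from each edge to check the interpretation. Protrusion gives a steady fall over 10 µm or more, whereas a retracting end reaches baseline within a few micrometres.
5. Include cells arrested with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, because the region depth has not been benchmarked. Their band should persist while Δτ approaches zero. Expect small scores from weakly polarized cells too.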